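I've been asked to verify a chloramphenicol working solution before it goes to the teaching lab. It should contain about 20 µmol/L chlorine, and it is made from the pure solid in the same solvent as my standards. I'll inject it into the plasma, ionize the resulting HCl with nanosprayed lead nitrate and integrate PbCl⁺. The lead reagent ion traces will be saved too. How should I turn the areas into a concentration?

Do I need to correct for suppression? That gets tricky with glyphosate near 500 µmol/L phosphorus, where the reagent ions dip much further than the PbCl⁺ area and scaling by their loss overstates chlorine. There I would compare blank-corrected chlorine spikes in matrix and solvent.

But this is a pure compound in my calibration solvent, so there is no matrix to suppress anything. I'll run standards and a solvent blank, subtract the blank area and read the concentration from the ordinary external calibration line.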